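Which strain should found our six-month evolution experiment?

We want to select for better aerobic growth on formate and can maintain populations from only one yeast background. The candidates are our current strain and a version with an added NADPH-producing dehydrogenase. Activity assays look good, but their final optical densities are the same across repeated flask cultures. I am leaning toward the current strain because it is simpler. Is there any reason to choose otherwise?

Yes, because the tie could reflect a benefit and a cost cancelling out. Formate inhibits complex IV, and more NADPH can worsen the resulting load of reactive oxygen species (ROS). You might be rejecting the founder with more potential. Evidence rests on a single evolved yeast lineage, and in other labs extra NADPH has both lowered and raised ROS, so test your pair first.

1. **Compare both backgrounds with and without a scavenger.** This is the decisive experiment. Take at least three independent clones each, and vortex in butylated hydroxytoluene to 10 mg/L from a 1,000-fold acetone stock. Controls get acetone only. Use less scavenger if it slows the parent.

2. Stay with flasks, transfer several times and include cultures lacking carbon. Stored material alone may allow roughly two doublings.

3. Take the engineered-to-parent ratio of final biomass with scavenger and divide by that ratio without it. Build the confidence interval in log space. You need a result above one, plus an outright engineered win with scavenger. A shared boost does not count.

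4. Read ROS with 20 µM dichlorofluorescin diacetate (excitation/emission 485/535 nm) and, in another aliquot, active mitochondria with 200 nM MitoTracker Red FM (581/644 nm). Allow 30 minutes for staining and divide by optical density. Supplement with glycerol if formate gives too few cells. Under this explanation, the construct raises ROS and dims mitochondria, and protection undoes both.

5. Seek the same rescue another way, by preculturing for six hours with 10 µM menadione.

6. If both rescues work, choose the engineered background and overexpress cytosolic superoxide dismutase or glutathione reductase, whichever gives better growth and ROS readings. Recheck the assembled founder, since protective enzymes can backfire in combination. Judge yield by dry weight per formate used.

Should ROS remain high, you have no verdict yet. If it was normal all along, or declines without a growth advantage, the simpler founder is reasonable, and in vivo enzyme flux, ATP and assimilation deserve attention.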